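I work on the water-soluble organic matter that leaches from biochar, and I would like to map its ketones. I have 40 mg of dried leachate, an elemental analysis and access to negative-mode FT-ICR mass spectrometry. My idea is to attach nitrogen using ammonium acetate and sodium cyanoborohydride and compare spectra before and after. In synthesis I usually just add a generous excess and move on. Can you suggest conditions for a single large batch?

Run a small dose series before committing the batch. With mixtures like yours, a generous excess can give about as little labeling as a shortage, so the synthetic habit may hide ketones. This behavior is unexplained and not established across materials, which is why your leachate needs its own check.

Multiply sample milligrams by oxygen mass fraction and divide by 16 to get the millimoles in one equivalent. Set up duplicate 2 mg portions at ammonium/hydride equivalents of 0/0, 2/0.4, 10/2 and 50/10. Give each 1 mL of anhydrous methanol under argon, adding the hydride 30 minutes after the ammonium. Leave out molecular sieves, which cost recovery.

After two days at room temperature, dry the mixtures, redissolve at pH 2 and extract on cartridges. Use a fume hood, because acid can release hydrogen cyanide. Adopt the dose at which the spectrum's nitrogen-containing share and the extract's nitrogen content both top out, checking that nearly all new formulas contain nitrogen.

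Expect incomplete reaction even there. A week of stirring pushes it further, although you will recover less carbon.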